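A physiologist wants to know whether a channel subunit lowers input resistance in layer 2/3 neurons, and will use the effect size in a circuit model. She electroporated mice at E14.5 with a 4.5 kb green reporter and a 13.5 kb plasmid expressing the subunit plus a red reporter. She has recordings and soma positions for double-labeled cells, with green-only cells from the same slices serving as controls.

**Question 1. Can the difference between these groups go into her model?**

It cannot yet, because the groups probably differ in birthdate and depth, which can themselves affect physiology. Dilution would predict that the long plasmid persists only in early-born, deep neurons. In fact, it favors late-born, superficial ones. The likely reason is that slow DNA stays near the ventricular surface, where those neurons originate, while fast DNA also reaches older, departing cells. Her controls are therefore enriched for an earlier cohort.

**Question 2. How should she rebuild the experiment?**

Above all, she should make the reporter, subunit plasmid and an inactive control all about 13.5 kb, then compare subunit and control animals using cells at similar depths. She should handle stocks cold and check each uncut on a gel for similar supercoiling.

For equal molarity, each concentration equals the total concentration multiplied by that plasmid's share of the summed lengths. At the ceiling of roughly 4 µg/µL, a matched pair needs 2 µg/µL each. Her original pair would need 1 and 3 µg/µL, but would remain biased.

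**Question 3. How can she check the fix and gauge the cohort effect?**

She should measure soma-to-pia distances and compare colors within each brain, using animals as replicates, because field strength and embryo age vary. A size-matched fluorescent pair should co-express without an offset. A mismatched pair lacking the subunit should give overlapping bands a few tens of micrometers apart, and recording from these estimates the cohort effect. Swapping fluorophores tests whether dimness in deeper cells explains the pattern.

If the long reporter is too faint, she can combine a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells should tend to be shallower. She should titrate each Cre stock toward equal color counts, comparing doses between hemispheres. Around 150 ng/µL can erase the unswitched color and dim the other.

A pilot is essential, since the evidence is limited, especially for supercoiling, and no formula predicts the offset.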